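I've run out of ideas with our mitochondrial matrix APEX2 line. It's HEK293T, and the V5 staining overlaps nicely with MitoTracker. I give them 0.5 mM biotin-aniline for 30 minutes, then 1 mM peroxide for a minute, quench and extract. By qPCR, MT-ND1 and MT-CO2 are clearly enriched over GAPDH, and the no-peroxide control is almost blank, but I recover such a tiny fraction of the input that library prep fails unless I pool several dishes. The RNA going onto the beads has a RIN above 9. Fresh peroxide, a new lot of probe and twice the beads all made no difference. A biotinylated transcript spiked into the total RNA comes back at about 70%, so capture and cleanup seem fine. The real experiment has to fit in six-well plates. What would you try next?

I'd raise the biotin-aniline to 5 mM, keeping the 30-minute incubation and peroxide pulse the same. Your controls show specific labeling, intact RNA and good capture, which leaves the fraction of RNA biotinylated as the limit. The customary 0.5 mM comes from protein labeling and sacrifices RNA yield. At 5 mM, biotin-aniline recovers more RNA while staying specific, and the probe alone barely affects viability. Don't substitute 5 mM biotin-phenol, which captures substantially more off-target RNA. The size of the gain in your line is uncertain, so run 0.5 and 5 mM side by side and keep the higher dose if recovery rises while enrichment holds.

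A single well may still need a more sensitive library prep. Take one well, use about 5 to 10 µL of beads, and concentrate the eluate into the smallest volume your kit accepts, with linear acrylamide if you precipitate. Put all of it into a random-primed, template-switching kit designed for picogram inputs, ideally with UMIs. Skip poly(A) selection and upfront rRNA depletion, and set the cycle number by qPCR. Reverse transcription directly on the beads is worth trying alongside. For many conditions, barcode during reverse transcription and pool before amplification, which gives you the benefit of pooling dishes while keeping wells distinct.

If labeling is still low, I'd compare an alkyne-bearing phenol or aromatic amine probe, followed by clicking biotin azide onto the extracted RNA. Smaller probes can enter cells more readily, but I can't promise a gain in your line, and copper can fragment RNA, so use THPTA and a short reaction. If expression is high but a biotin-phenol protein blot is weak, try about 5 µM hemin overnight, since V5 staining doesn't show whether the enzyme has its heme. I wouldn't lengthen the peroxide pulse much, because it inactivates APEX2 and oxidizes RNA.

Run these comparisons in single wells with matched no-peroxide controls, scoring both percent recovery of MT-ND1 and enrichment over GAPDH. A dilution series of a pooled eluate will tell you how little the new prep tolerates. Coat the wells with poly-D-lysine, as HEK293T cells wash off easily during quenching.

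If libraries remain unreliable, use RT-qPCR or digital PCR. With only 13 mitochondrially encoded proteins and two rRNAs, a small panel may answer your question.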